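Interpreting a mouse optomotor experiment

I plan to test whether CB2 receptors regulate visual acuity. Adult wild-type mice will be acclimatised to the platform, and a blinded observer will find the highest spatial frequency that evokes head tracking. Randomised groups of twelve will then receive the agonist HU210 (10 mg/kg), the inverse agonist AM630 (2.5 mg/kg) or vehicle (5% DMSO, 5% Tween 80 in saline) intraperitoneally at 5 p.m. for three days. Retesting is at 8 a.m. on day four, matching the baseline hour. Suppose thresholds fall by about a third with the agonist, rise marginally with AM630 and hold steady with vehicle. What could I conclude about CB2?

HU210 is a very potent agonist at CB1 as well as CB2, and 10 mg/kg is roughly a hundred times a dose that alters mouse behaviour. It is long acting, so CB1-mediated sedation, catalepsy and hypothermia could well persist 15 hours later, despite some tolerance. Sluggish mice track poorly even if they can see, and retinal CB1 could also alter vision itself. The marginal rise with AM630 is too weak to settle which receptor is responsible.

You could conclude that HU210 impairs optomotor performance, but not that CB2 regulates acuity. If you meant the CB2-selective HU308, correct that before dosing, then check that any effect disappears with AM630 co-treatment or in CB2 knockouts.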